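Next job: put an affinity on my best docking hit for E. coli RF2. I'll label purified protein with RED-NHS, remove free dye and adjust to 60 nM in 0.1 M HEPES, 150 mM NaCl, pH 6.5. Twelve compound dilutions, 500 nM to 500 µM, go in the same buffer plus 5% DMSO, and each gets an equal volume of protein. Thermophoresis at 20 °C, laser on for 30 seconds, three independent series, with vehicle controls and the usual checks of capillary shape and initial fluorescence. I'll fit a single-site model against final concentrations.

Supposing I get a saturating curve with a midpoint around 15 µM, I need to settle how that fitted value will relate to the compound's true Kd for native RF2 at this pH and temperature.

Mixing equal volumes gives 30 nM RF2, 2.5% DMSO and compound from 250 nM to 250 µM. The protein is 500 times below the midpoint, so binding removes at most about 0.1% of the compound there, and free and total concentrations are effectively equal. For a 15 µM Kd, the series runs from about 2% to 94% occupancy, enough to define both ends. Even a slow association rate of 10⁴ per molar per second would equilibrate within tens of seconds, less than the time spent loading capillaries.

DMSO could destabilise RF2 or alter thermophoresis, but it is the same in every capillary and so cannot generate a dose response. To shift the affinity substantially, it would have to unfold much of the protein or compete at the site. At 2.5% and 20 °C, a drop in melting temperature of roughly a degree or two is more plausible, leaving the protein folded.

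The laser warms the observed spot by a few degrees, and 30 seconds allows binding to readjust. With a rough binding enthalpy of 40 kJ/mol, a 3 °C rise changes Kd by about 20%. The accompanying pH shift is only about 0.04. Although pH 6.5 is at the edge of the HEPES range, roughly 10 mM of the basic form remains against at most 0.25 mM compound, so buffering will not run out.

The dye could also perturb binding if attached near the pocket. Typical labelling places about one dye among many lysines, however, so most labelled molecules should retain an unmodified site, and nothing here suggests otherwise.

With clean capillary and fluorescence checks, the fitted value should be a fair estimate of the Kd for native RF2 under these conditions, about 15 µM and plausibly within a factor of two. It needs no depletion correction or further dilution correction. It should be reported as measured with labelled protein in 2.5% DMSO.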